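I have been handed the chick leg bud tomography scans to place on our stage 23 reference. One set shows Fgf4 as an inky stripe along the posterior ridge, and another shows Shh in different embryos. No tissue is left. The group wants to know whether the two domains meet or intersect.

That inky stain will have blanked the autofluorescence I need for ridge landmarks. My instinct says the stripe will land too far out, leaving a gap, but the error actually runs inward. I should expect Fgf4 to spill into mesenchyme and falsely intersect Shh. I will map broad positions, inspect the unwarped scans, and flag overlap beneath the ridge as probably artefactual. For new embryos I will request fluorescent tyramide detection. That may lessen the spill, but deciding which layer expresses what will still take sections.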